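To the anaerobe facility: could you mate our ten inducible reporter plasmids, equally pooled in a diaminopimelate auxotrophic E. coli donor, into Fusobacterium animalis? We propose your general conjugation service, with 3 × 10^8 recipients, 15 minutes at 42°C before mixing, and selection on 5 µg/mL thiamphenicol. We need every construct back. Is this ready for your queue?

Thanks for the details. A general service applies one conditioning step and one scale to every organism, but species differ both in how readily they accept plasmids and in which stress encourages them. A standard run can therefore be performed perfectly and still come up short.

For F. animalis, our heat step has no demonstrated value, and the untreated rate is just 10^-8 to 10^-7 per recipient. Your order would produce about 3 to 30 transconjugants, against the 53 needed for a 95% chance of all ten. You could end up rebuilding missing plasmids that had nothing wrong with them.

We'd like two amendments before queuing it. First, we will drop the heat, hold the recipient in 12% (vol/vol) ethanol for 15 minutes, and wash it before introducing your donor. This raises efficiency roughly fourfold for reasons still unknown. As only one strain supports that figure, we'll include untreated portions, and shorten the exposure if survival is poor.

Second, please order 6 × 10^9 recipients, which covers the low end without relying on the gain. We'll return the colonies for you to genotype.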